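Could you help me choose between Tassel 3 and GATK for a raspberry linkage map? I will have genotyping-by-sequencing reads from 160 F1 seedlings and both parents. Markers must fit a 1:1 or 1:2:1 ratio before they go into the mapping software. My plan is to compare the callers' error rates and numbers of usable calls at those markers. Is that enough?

Yes, it is. Such a comparison misleads when the final SNP set includes sites with too few heterozygotes to be segregating, which is where Tassel 3 makes its large excess of spurious calls in cassava. Your markers must pass a segregation test, so those sites will never reach the map.

Try several genotype quality cutoffs for each caller, since their scales differ, and compare Mendelian errors at equal numbers of retained calls. Build the map with whichever gives fewer errors at the yield you need.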